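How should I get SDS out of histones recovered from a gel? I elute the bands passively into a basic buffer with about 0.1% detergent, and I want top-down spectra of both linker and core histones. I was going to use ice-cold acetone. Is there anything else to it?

Spectra of gel-eluted histones reflect whatever survives cleanup, including anything that reacted along the way. From basic eluates, acetone can lose H1 and introduce +98 Da satellites that mimic proteoforms, even with cold, quick handling. Instead, add one-third volume of 100% (w/v) trichloroacetic acid, ice for 30 minutes, and spin cold at 10,000 × g for 10 minutes. Use cold acetone only for two washes of the acidic pellet, and remove every trace before adding basic buffer. Evidence is sparse, so confirm with a standard that H1 survives without new satellites.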